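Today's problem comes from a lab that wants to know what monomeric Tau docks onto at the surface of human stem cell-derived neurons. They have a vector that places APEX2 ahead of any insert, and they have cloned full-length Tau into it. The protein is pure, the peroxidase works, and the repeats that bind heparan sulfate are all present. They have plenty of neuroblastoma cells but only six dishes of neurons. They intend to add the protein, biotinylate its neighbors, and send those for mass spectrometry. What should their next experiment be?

Move the enzyme to Tau's C-terminus, and compare the two orientations on neuroblastoma cells before touching the neurons.

Why bother, when the N-terminus is disordered and far from the repeats? Because intact repeats do not guarantee binding to a cell. APEX2 weighs about 27 kDa, and at the N-terminus it can abolish detectable binding, apparently by covering a membrane-binding region. I would expect their present protein to give a flat curve near background, which looks just like a missing receptor. Don't count on a flexible linker or more protein to fix that.

Here is the procedure. First, check both ends of any ligand for known binding roles. Second, purify both fusions and free APEX2. Third, titrate all three at matched molarity, above and below 200 nM, for 30 minutes at 4 °C in serum-free medium, and wash cold. Fourth, immunoblot the retained protein beside the inputs. If you read peroxidase activity instead, correct for each preparation's specific activity.

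Fifth, at every dose, calculate net binding as fusion signal minus free enzyme signal. Keep the orientation whose net binding climbs. One flat curve points to tag interference, while two mean you must try untagged Tau before blaming the cells.

Sixth, take the validated fusion to the neurons, label with biotin-phenol and peroxide, and look for enrichment over free enzyme. Finally, confirm candidates by co-immunoprecipitation with enzyme-free Tau, binding to purified ectodomains, and knockdown followed by an uptake assay. Test heparin too, since dependence on heparan sulfate varies among cells.

The evidence for this orientation effect is narrow, covering one tag, full-length monomer, and one cell line, and masking has not been shown directly. Small tags, other linkers, and fibrils may differ, and another ligand may need the opposite end. Your own titration settles the choice.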